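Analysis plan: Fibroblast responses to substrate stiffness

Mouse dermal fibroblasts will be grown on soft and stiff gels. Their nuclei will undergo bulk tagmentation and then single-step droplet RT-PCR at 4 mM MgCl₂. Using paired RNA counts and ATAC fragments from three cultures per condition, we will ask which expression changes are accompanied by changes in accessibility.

Already tagmented nuclei will be incubating in 4 mM magnesium. Relative to 2 mM, this improves RNA recovery but reduces the ATAC fraction of reads in peaks (FRiP), which expression-based quality control would miss.

We will therefore premix unamplifiable decoy DNA (1 µM final) and a 3′-blocked oligonucleotide complementary to the Tn5 adapter (0.5 µM final). Although the mechanism is unsettled, these nearly eliminate the FRiP penalty in mouse fibroblasts without diminishing RNA yield. Reverse transcription will last 90 minutes at 42°C. We will accept runs for differential testing on FRiP and UMIs per nucleus jointly.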